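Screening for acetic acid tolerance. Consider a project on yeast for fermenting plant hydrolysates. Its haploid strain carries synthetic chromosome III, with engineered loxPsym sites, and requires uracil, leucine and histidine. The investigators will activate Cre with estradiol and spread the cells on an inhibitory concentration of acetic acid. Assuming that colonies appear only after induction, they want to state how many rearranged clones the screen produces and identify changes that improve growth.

The customary approach counts every survivor as rearranged, but a blank control shows only that growth depends on induction. In haploids carrying synthetic chromosome XII, daughter-specific Cre induction and 8% ethanol selection give many survivors with no detectable rearrangement, and only about one in four is changed by PCR. That proportion cannot be assumed for chromosome III on acid. A similar effect would, however, inflate the yield and send unchanged clones into mapping, so begin with a check.

1. Choose about 20 survivors at random. Retest them on acid beside the parent, and compare PCR products across loxPsym sites.

2. If tolerance is lost, make the selection stricter. If nearly all remain tolerant and show changes, continue, confirming each clone retained.

3. If many look parental, sequence a random handful of them. Improve the PCR panel if they prove rearranged. If they are clean, genotype every candidate or try the reporter in step 5.

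4. Calculate the overall rearranged fraction as p + (1 − p)q. Here p is the share changed by PCR, and q is the share of sequenced PCR negatives that are rearranged. Give the counts and uncertainty.

5. Where enrichment is needed, first try adapting the reporter that works in the chromosome XII strain. Place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites. One upstream promoter and start codon initially drive URA3, so inversion permits growth without leucine. Carry this cassette on a plasmid, because HO, its usual location, holds an essential tRNA gene in synthetic III strains.

6. Induce Cre from a HIS3 plasmid with 1 µM estradiol, starting with 8 hours. Select on leucine-free medium containing the acid, initially for three days. Genotype the colonies retained, since the reporter records only Cre activity.

7. Backcross promising clones to map the tolerance, and recreate the linked rearrangement in the parent. Take forward the changes that reproduce the improvement.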